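How can a cell lose ninety percent of a receptor and keep about half its signal? For US28, which signals without a ligand, the probable answer is that a small amount drives the downstream pathway almost flat out.

Counting protein-coated parasite vacuoles can be equally uninformative. After strong interferon treatment, a kinase that hinders coating may seem inactive, possibly because its target is too abundant, and thinly coated vacuoles still count as positive. Neither measurement needs full activity to read high.

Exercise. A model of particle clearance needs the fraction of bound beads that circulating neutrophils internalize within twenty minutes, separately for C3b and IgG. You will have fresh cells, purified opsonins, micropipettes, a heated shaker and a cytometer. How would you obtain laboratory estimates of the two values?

Solution. The choice is how much to assist each encounter, because favourable conditions can turn a marginal stimulus into a complete response. Pipette delivery resembles heavy induction, and an engulfment, like a positive vacuole or strong signal, says little about the activity behind it. Held cells readily take both coatings, possibly owing to sustained contact, while suspended cells leave many C3b beads outside. Pipette counts would exaggerate C3b clearance, and the instrument is best kept for mechanics.

Instead, shake ten Atto647-oligonucleotide beads per cell for twenty minutes at 37°C, with matched, subsaturating coatings. On ice, quench half the sample with 1 µM complementary quencher for ten minutes, then fix both halves. From background-subtracted mean cell fluorescence, quenched (Q) and unquenched (U), calculate (Q/U − r)/(1 − r), where r is that ratio for free beads.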